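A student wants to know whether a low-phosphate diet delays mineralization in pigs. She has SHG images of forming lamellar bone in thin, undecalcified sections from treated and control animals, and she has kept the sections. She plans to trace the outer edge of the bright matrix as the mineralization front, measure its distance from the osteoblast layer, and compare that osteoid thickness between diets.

**Question 1. How could her tracing distort the diet comparison?**

It counts deep osteoid as mineralized bone. That layer is expected to give stronger SHG than mature bone despite containing far fewer fibrils, possibly because mineral attenuates the signal. Her front would sit too far outward by the layer's width, roughly 8 µm but variable. If the diet widens this layer, she could miss the very delay she is seeking.

**Question 2. How should she obtain the thickness?**

She should map calcium and phosphorus on each section she imaged, then register map to image through the osteocyte lacunae. Serial sections differ too much for this. She should place the front by one consistent criterion within the calcium gradient, measure from there to the osteoblasts, and compare diets using animals as replicates.

**Question 3. Could she simply trace the bright band's inner edge instead?**

She cannot assume so. Some forming surfaces lack the band, and the brightness pattern rests on little evidence. She needs the mineral overlay to check it under both diets.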